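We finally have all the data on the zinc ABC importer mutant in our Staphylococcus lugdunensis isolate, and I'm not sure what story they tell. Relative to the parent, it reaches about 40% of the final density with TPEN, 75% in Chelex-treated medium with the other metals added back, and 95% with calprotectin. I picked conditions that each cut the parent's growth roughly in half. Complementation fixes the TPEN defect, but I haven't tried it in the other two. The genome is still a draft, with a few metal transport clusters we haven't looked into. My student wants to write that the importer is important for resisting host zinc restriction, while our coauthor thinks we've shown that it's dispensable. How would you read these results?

I'd read this as an importer that matters under chemical zinc restriction but adds little under your calprotectin conditions. Your student's claim goes beyond the data, since the most host-like condition shows almost no defect. Your coauthor is right only about that particular assay.

Halving the parent's growth doesn't make the three stresses equivalent. Calprotectin also withholds manganese and can bind ferrous iron, so zinc may not have been the limiting metal in those wells. Alternatively, a second uptake system may cover for the mutant. In S. aureus, the staphylopine system Cnt competes with calprotectin for zinc and can mask loss of Adc, though I wouldn't assume your isolate has it. Cnt seems to cover less well when other metals remain free, possibly because they compete for staphylopine. TPEN also enters cells and binds other metals, so it may exaggerate the importer's role. Complementation ties that defect to your gene without proving it is about zinc.

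The most useful next experiment is a wild-type calprotectin dose series with parent, mutant and complemented strain, at fixed, low background metals. Adding manganese or iron, or using a variant lacking the manganese-binding site, asks a separate question: whether the importer matters when those metals are available. Take full growth curves, since final density can hide a longer lag, and treat 95% as no difference unless independent replicates say otherwise. Alongside that, test complementation in Chelex medium and zinc rescue in both Chelex and TPEN. The Chelex rescue is more informative, because zinc also simply neutralises TPEN.

Meanwhile, search those clusters for cnt genes and additional zinc-binding lipoproteins, and look for upstream Zur boxes. Absence from a draft assembly isn't conclusive. Check which candidates calprotectin induces and make the single and double mutants. A double that grows worse than either single shows overlap. If a defect appears only once the other metals are supplied, their shortage may have masked it or, if your isolate has Cnt, they may be hindering that backup, so it wouldn't establish your student's claim. A claim about the host would still need infection data.

For now, I'd write: "The importer supports growth in TPEN-treated and zinc-depleted media but was not required for growth with calprotectin under the conditions tested."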